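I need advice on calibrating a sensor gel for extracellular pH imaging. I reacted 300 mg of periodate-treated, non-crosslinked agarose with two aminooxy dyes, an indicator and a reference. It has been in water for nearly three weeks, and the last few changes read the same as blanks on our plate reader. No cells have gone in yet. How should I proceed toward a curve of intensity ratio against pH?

First establish that both colors belong to the polymer. Unreacted dye can leave agarose so slowly that washes read blank while a substantial share of the gel's signal is still mobile. Your ratio could then drift at constant pH.

1. Reserve a sliver as a positive control. Shield the rest from light and rinse it on a solvent-resistant filter with water, acetone and a little DMSO.
2. Dissolve it fully in 40 mL DMSO, then add acetone until precipitation ends.
3. Filter, rinse with 200 mL acetone and leave overnight in 400 mL acetone.
4. Filter, rinse with 100 mL water and 200 mL acetone, and dry for two days.
5. Recast at 1.5% and photobleach several small spots in each channel, doing likewise for the control. Record for 500 seconds, with one run lasting 1–2 hours.

Divide the intensity regained at the plateau by the intensity bleached away. Calibrate once this is indistinguishable from zero for both dyes, and otherwise repeat the purification. Evidence across dyes is limited, so let this measurement decide.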